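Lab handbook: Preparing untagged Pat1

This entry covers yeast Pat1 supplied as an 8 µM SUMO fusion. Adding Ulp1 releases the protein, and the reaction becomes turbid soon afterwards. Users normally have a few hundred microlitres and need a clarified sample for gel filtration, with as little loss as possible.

Dissolve the droplets with arginine before any spin. Pat1 condenses below 1 µM and withstands salt and glycerol, so salting or modest dilution leaves it liable to pellet.

1. Treat trial digests within an hour of turbidity, because older condensates require more arginine.
2. Try 0, 50, 100, 250, 500 and 750 mM at matched pH and protein concentration, since no dose is validated.
3. Choose the lowest dose whose supernatant gel band nearly equals the unspun band, as clarity alone cannot show recovery.
4. Maintain that dose through gel filtration, or condensation may restart.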